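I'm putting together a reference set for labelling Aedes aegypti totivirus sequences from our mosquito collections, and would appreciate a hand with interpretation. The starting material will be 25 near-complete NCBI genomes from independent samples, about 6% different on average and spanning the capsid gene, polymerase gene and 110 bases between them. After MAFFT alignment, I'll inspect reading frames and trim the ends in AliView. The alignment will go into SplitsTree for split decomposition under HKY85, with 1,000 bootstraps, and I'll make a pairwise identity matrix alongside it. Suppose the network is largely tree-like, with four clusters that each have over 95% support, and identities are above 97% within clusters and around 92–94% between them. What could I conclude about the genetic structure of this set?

Split decomposition displays conflicting signals as boxes, so a tree-like network means that sites largely agree on the groupings. HKY85 alone treats all sites as evolving equally fast, which the capsid and polymerase genes may not do. At 6–8% divergence, however, repeated substitutions are uncommon. Allowing for unequal rates would lengthen the longer distances modestly without rearranging clusters already separated in your uncorrected identities.

You can conclude that the set contains four distinct, well-supported lineages of closely related viruses, with no obvious sign of extensive recombination between them. They make sensible reference labels: assign new sequences that fall within a cluster at above roughly 97% identity, and leave any others unassigned.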